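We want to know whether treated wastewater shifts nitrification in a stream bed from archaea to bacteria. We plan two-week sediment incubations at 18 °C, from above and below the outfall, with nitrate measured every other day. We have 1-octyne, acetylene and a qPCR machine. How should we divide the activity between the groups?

The tempting route, suppressing bacteria with octyne and assigning the rest to archaea, treats a suppressed process as absent. Whatever survives is then credited to something else. People told to stop aiming in reaching experiments probably still aim a little, inflating what gets scored as unconscious learning.

Here, surviving bacteria would inflate the archaeal share, and unequal survival could imitate a wastewater effect.

Even replenished 4 µM octyne can leave sediment bacteria substantially active. Run uninhibited, octyne, acetylene and no-ammonium bottles for each site, quantifying bacterial and archaeal amoA genes at the start and end. Bacterial growth with nitrate production under octyne indicates incomplete inhibition. If you find it, fit all treatments jointly to estimate each sediment's remaining bacterial activity before assigning shares.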